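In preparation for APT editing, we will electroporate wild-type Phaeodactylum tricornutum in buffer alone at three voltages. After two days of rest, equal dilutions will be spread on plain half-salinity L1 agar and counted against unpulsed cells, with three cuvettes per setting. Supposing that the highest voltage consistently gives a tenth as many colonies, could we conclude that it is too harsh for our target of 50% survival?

Review: Colony counts after a stressful treatment invite a question about the agar, because a medium that suits the parent may recover freshly edited cells poorly. That happens when APT knockouts are selected on 10 µM 2-fluoroadenine. There, adding 5 µg/ml adenine substantially improves recovery, for unknown reasons.

These cuvettes, however, contain no nuclease, and the plates measure the viability of wild-type cells. Plain medium is the right choice for that measurement, and adenine would itself inhibit the cells being counted.

The conclusion would therefore be sound. Keep the agar as proposed, divide each count by the unpulsed count, and reject any voltage that repeatedly falls below your survival target.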